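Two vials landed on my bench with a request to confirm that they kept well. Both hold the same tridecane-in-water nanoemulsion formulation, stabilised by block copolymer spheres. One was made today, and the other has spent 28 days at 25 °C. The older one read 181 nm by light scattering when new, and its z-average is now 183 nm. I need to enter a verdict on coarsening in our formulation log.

Most people would repeat the readings, find no significant difference and write "stable". Yet even a perfectly repeatable z-average can miss ripening of a slightly soluble oil. I will run replicates from both vials in the analytical centrifuge, where different sizes cream apart before detection, and superimpose the volume-weighted cumulative curves. Width gets my attention first, since it may change more than the mean. Any broadening, growth or second population beyond replicate variation goes in the log. If the centrifuge is unavailable, I will compare the initial and final polydispersities and report a clear rise as broadening.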